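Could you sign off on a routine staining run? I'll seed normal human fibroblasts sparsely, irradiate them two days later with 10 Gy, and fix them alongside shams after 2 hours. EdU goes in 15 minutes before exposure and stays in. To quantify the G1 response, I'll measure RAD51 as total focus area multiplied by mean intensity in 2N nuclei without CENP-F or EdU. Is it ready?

Early S cells passing as G1 are the familiar hazard, and your continuous EdU deals with them. What remains is the assumption that a cell's identity holds still from treatment to measurement. Where it doesn't, even flawless sorting assigns effects to the wrong starting group.

Sparse fibroblasts will be dividing, and some of your G1 nuclei will probably be the offspring of cells irradiated in G2 or mitosis, checkpoint notwithstanding. Their inherited damage would exaggerate the G1 response, and might account for all of it. EdU started so late can't mark them.

So add a division block before you run it. Split both sham and irradiated cultures between vehicle and nocodazole at 50 ng/mL, starting 1 hour before exposure and continuing until fixation. Keep your gates, discard mitotic figures, and make sure that irradiated S/G2 nuclei still show foci in the drug. Call it a G1 response only if the blocked, irradiated cells exceed the blocked shams.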